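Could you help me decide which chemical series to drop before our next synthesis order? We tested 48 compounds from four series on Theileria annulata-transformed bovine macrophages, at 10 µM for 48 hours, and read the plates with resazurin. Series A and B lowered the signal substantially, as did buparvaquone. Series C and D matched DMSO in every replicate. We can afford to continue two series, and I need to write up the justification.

Hold the order until you have counted parasites in all four series. A compound can lower Theileria load about as much as buparvaquone while the macrophages grow normally for days. C and D could contain your best compounds, while A and B could simply be toxic to bovine cells.

Repeat the treatment with all 48 compounds, including vehicle and 50 ng/mL buparvaquone. Stain with DAPI and an antibody to H3K18me1, which marks parasite nuclei. Record host numbers and parasite nuclei per cell, scoring at least 50 cells per condition in three experiments.

Rank the series by parasite reduction, calculated as 1 − (treated nuclei per cell / vehicle nuclei per cell). Accept compounds whose counts fall more than three standard deviations below vehicle, whatever happens to host growth. Where host numbers also fall, test toxicity on uninfected cells. Confirm the leaders at lower doses and in another infected line.

Evidence for host-sparing activity comes from one chemical series in culture, so I cannot predict whether you will find it. For now, record C and D as having no effect on host growth, with antiparasitic activity not determined.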